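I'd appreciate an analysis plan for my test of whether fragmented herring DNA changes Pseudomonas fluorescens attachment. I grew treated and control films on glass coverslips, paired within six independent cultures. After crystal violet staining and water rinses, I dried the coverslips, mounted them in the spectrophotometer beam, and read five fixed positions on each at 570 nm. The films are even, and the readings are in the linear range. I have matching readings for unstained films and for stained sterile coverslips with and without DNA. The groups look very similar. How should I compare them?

An ordinary paired comparison will do. Similar crystal violet readings can mislead when the dye is first extracted into ethanol, because one treatment may leave more behind than another. That is when the same samples need a further elution in 10% acetic acid. You measured through the stained coverslips themselves, so tightly and loosely held dye were both in the beam, and there is no extraction loss to correct.

Use the unstained films to account for scattering and the sterile coverslips to account for background staining, taking care to subtract the glass contribution only once. Average the five positions to get one value per coverslip, since they are not independent replicates.

Next, subtract control from treated within each culture. The 95% confidence interval is the mean of those six differences plus or minus 2.57 times their standard error. If it excludes any change you would consider meaningful, report that staining was essentially unchanged under these conditions. If it is too wide for that, you need more cultures. Describe the outcome as stained attached material, because the dye binds matrix as well as cells.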